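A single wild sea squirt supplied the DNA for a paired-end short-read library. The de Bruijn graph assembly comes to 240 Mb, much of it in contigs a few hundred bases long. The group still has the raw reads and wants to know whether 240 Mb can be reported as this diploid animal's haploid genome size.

Start with haploid size G and heterozygosity H, estimated from read k-mers. If a fraction f assembles as two separate alleles, length becomes G(1 + f), ignoring losses. Reads there match their own copy, halving depth and erasing SNPs, so apparent heterozygosity is roughly H(1 − f)/(1 + f). Thus 50% extra length leaves about H/3.

Map the reads back, remove duplicates, and measure depth and SNPs per base. Shortfalls in both indicate inflation, while local excesses suggest collapse. Inflated drafts can also lack real sequence, so try neighboring assembler settings instead of trimming.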